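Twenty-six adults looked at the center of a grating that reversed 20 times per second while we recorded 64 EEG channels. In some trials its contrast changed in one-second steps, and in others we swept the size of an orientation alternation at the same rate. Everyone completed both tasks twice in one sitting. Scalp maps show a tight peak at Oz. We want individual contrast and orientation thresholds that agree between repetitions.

Each occipital voltage arises from a focal response plus widespread background activity. Write Oz = S + B and the mean of O1, O2, POz and Iz as kS + B, with k below one. A whole-head average contains little of B, so subtracting it leaves most behind. Instead, repair bad channels and subtract the mean of all five electrodes. Oz becomes 0.8(1 − k)S, an approximate Laplacian. B cancels, and the 0.8 drops out of z-scores. Unshared noise survives, but when B dominates, smaller amplitudes yield higher z-scores and can give more repeatable thresholds. Verify this by running both references.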